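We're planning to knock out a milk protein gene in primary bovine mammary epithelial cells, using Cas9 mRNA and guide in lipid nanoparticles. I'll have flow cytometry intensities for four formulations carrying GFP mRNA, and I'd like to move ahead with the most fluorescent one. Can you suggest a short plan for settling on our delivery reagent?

Test all four for editing before you drop any. In cultured human stem-cell-derived neurons, a much brighter formulation can edit less than half as well as a dimmer one. Whether bovine mammary cells show this is an open question, so check in yours.

Give each formulation the same Cas9 mRNA and modified guide at equal total RNA. Sequence the target at one shared time point, and record survival. Go ahead with the strongest editor that keeps enough cells alive, regardless of its position in the cytometry ranking.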